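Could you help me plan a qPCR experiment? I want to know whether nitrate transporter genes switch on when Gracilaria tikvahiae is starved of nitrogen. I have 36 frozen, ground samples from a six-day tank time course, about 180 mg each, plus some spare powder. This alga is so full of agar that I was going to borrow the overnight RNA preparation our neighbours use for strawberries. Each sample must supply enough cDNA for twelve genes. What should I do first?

Change the extraction first, because all twelve assays depend on it. Fruit protocols commonly use CTAB and lithium chloride, which would probably leave you a quarter or less of the RNA obtainable by guanidine lysis and silica binding. Among seaweeds, CTAB mainly helps phenolic-rich browns, and agar alone justifies neither it nor a specialist kit.

Vortex the still-frozen powder in the guanidine buffer of an ordinary plant RNA column kit, clear it, bind, wash, elute and treat with DNase. Evidence covers few species, so check yield and integrity on three spare portions first.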